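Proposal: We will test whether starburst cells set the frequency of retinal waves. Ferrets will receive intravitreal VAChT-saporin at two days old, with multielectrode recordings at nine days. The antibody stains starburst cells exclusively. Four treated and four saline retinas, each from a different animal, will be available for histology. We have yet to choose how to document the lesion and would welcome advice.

Review: The claim requires selective killing, but the evidence offered is selective binding. These can diverge, since living cells differ in what they take up and tolerate. Histology guided by the staining pattern may therefore miss the worst damage.

In this preparation, that pattern would direct you to starburst cells and their inner retinal neighbors. However, the immunotoxin can deplete horizontal cells just as severely, by an unknown route, despite normal-looking photoreceptors and largely surviving ganglion cells. A local survey would overstate specificity and make any frequency change seem a proven starburst effect.

I recommend vertical sections at nine days, which expose every layer and stretch eight retinas across three stains: ChAT, calretinin and Brn3a. Measure thickness with DAPI. At matched eccentricity, score calretinin-positive horizontal cells separately from labeled ganglion cells, as a pooled total can conceal their disappearance. Compare each class's fractional loss with the starburst loss, and verify horizontal cell losses with calbindin. With four animals per group, a nonsignificant difference does not establish sparing. Should another class be substantially reduced, assigning wave frequency to starburst cells will require an independent, more selective manipulation.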